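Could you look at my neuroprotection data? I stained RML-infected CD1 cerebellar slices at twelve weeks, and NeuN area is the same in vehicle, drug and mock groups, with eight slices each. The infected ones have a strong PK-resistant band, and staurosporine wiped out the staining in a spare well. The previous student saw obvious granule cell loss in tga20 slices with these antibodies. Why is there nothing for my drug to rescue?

Most likely you harvested two to three months too early. Tga20 mice overexpress PrP several-fold, and their slices typically lose granule cells by five to seven weeks. CD1 slices with RML can be as slow as the live mouse, with prion load leveling off around eleven weeks but neuron loss only detectable from about twenty. Your band shows that infection took, but the drug's protective effect remains untested.

The next possibility is that the mocks have deteriorated too, hiding a difference. Compare their absolute NeuN area with any images of younger cultures. If the granule layer is thin or broken, look at feeding, evaporation and homogenate toxicity before culturing any longer.

You could also be missing modest loss. Staurosporine shows that you can detect a wipeout, but a densely packed granule layer can lose cells and still fill a thresholded mask. Count NeuN-positive nuclei, blinded, in single confocal planes at matched depths in your existing slices. If the mocks look healthy and the counts match, slow disease is your answer.

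For a faster run, I'd use tga20 slices from pups around P10 to P12, with the previous student's inoculum and dose. Include uninfected brain homogenate and RML, each with and without drug, plus pentosan polysulfate as a positive control for rescue. Spread each pup's slices across conditions and use several pups, since slices from one animal aren't independent. Start dosing at about two weeks, once infection is established, and fix sentinel inserts at five, six and seven weeks so you harvest when loss is clear.

If you stay with CD1, keep any remaining inserts going and concentrate replicates at twenty and twenty-four weeks, making the latter your primary comparison. Good cultures can last that long, but budget enough drug and prepare a backup batch. Onset may differ in your hands, so fix sentinels every four weeks, and judge protection only once infected vehicle slices show loss against age-matched mocks. It's worth including 22L, which affects the cerebellum more strongly, though it needs its own time course. Synaptic markers or Purkinje dendrites may also show damage, but don't count on them changing before NeuN does.

Meanwhile, blot any drug and vehicle lysates side by side at equal protein input. That could still tell you whether the drug reduces prion accumulation.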